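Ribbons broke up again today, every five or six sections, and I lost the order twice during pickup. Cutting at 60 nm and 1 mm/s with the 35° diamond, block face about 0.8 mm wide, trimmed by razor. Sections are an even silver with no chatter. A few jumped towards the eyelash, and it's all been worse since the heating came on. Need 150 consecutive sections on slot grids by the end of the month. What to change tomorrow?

Static from the drier air is my best bet, with ragged razor edges weakening the joins. Keep the thickness, speed and knife, since even silver sections mean the cutting is fine.

First, aim an ioniser at the knife edge from a few centimetres away, or use an antistatic gun. Bring humidity to around 50%, shield the boat from vents and leave any fleece off. Cut twenty sections. If the jumping stops but ribbons still break, retrim.

Use a diamond trimmer or fresh glass knife to make the leading and trailing edges smooth and parallel. Aim for 0.4 to 0.5 mm wide and 0.1 mm tall, if your target allows. Fifteen sections then fit a 2 mm slot, so you need only ten grids. If joins still fail, dab contact cement thinned with xylene on the leading and trailing sides, avoiding the face, and let it dry fully.

To keep the order, stop after each grid's worth, detach the ribbon with a clean eyelash and collect it into a numbered grid box position. Keep pauses short to limit thickness jumps. Slanting one side of the face shows which way a stray piece runs.

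Get thirty consecutive sections from a spare block before committing. If pickup remains unreliable, lift ribbons in an uncoated slot grid and lower that onto a coated one.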